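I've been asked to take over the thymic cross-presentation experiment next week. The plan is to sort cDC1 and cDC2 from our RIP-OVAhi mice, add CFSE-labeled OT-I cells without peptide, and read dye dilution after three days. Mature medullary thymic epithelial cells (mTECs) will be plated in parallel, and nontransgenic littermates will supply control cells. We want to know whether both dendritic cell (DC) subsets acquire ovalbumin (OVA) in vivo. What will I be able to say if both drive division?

The line is RIP-OVAhi, and that decides how I read the assay. In these mice, RT-qPCR on sorted thymic subsets finds Ova only in mature, MHC-II-high mTECs. The DCs have no detectable transcript.

I would hesitate with RIP-mOVA. There, the same assay finds Ova RNA in multiple medullary antigen-presenting subsets, and since it might be coding RNA, a stimulating DC could be showing its own product. That ambiguity doesn't apply to my mice, so I have no reason to add strand-specific assays or look for another model.

I'll keep the sort gates tight, match DC numbers across wells, and use the littermate DCs to set background division. The mTEC wells will show whether the OT-I cells respond to naturally presented antigen. In the write-up I'll mention that this line's OVA is secreted and that coculture alone doesn't identify which cells supplied it.

I'm going ahead as planned. If both subsets drive division above background, I'll conclude that both acquired OVA.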